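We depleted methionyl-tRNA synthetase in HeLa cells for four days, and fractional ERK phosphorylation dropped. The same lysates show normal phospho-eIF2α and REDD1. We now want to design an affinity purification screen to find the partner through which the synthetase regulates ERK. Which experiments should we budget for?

Budget first for a protein synthesis measurement, because the screen assumes that ERK is responding to something beyond slow translation.

Consider how a band arises. A protein made at rate s and degraded with constant k obeys dP/dt = s − kP, settling at P = s/k. Over days, both terms can change. If each falls to a third, P stays put. Equal protein loading also divides out proteome-wide losses, and phospho-eIF2α reports just one inhibitory route. Your blots are therefore compatible with losing two thirds of synthesis.

Label incorporation gets at s itself. On day four, give [³⁵S]methionine/cysteine for two hours in complete medium and count acid-precipitable label per cell. Obtain background by adding 100 µM cycloheximide 30 minutes beforehand. Then:

Relative synthesis = (knockdown − background)/(non-targeting − background).

If synthesis is reduced, bracket the deficit with cycloheximide for four days, renewing drug and medium daily, and repeat with lactimidomycin. Should phospho/total ERK fall similarly, there may be no partner to find. Otherwise the screen is better justified, although selective loss of an ERK regulator remains possible.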